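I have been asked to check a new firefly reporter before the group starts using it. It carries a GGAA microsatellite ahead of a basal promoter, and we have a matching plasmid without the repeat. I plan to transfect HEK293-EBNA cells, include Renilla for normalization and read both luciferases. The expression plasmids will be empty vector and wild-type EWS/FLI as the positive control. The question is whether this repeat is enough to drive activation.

The usual approach is to read activation straight from the isolated repeat, and its flaw is that it can make a partly active low-complexity-domain mutant look dead. The tyrosine-to-alanine mutant DAF gives almost nothing on such a reporter, yet matches wild type on the native NR0B1 promoter and keeps part of its activity in sarcoma cells. If I were classifying mutants, I would run the native promoter alongside, and I would trust neither a blank repeat to mean inactive nor a bright promoter to mean fully functional.

My only activator, though, is wild type, which activates isolated repeats well. There is no mutant to misjudge. I am also asking whether the repeat alone is sufficient, and that is exactly what this reporter tests. A native promoter would bring in flanking DNA that I need to leave out. So the ordinary steps will do.

First, I will set up four conditions, pairing each reporter with wild type and with empty vector. Every well gets the same amount of Renilla plasmid and the same total DNA, and I will repeat the set in independent transfections.

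Second, I will harvest all conditions at the same time, read both luciferases and confirm EWS/FLI expression by western blot.

Third, I will divide firefly by Renilla in each well. Fold induction is that ratio with wild type divided by the ratio with empty vector, calculated separately for each reporter.

Fourth, I will compare the two inductions. The repeat gets the credit only if removing it reduces induction, since any response that remains comes from elsewhere in the plasmid.

Clear induction that falls when the repeat is removed will answer the question. I am going ahead with the two reporters we already have.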